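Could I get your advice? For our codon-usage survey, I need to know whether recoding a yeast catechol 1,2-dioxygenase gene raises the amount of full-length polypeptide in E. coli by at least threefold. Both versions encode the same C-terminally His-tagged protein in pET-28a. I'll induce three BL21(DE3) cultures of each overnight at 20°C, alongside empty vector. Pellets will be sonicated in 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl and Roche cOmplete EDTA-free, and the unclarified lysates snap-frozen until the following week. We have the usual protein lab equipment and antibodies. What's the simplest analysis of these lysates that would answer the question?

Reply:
You need a signal proportional to full-length polypeptide, folded or not. A catechol cleavage assay is tempting, but it reports only folded, iron-loaded enzyme, and faster translation could raise the total while lowering that fraction. Nickel purification under native conditions would similarly favour soluble protein. Your unclarified lysates retain any inclusion bodies, so heating a well-mixed aliquot in SDS sample buffer captures the population you care about.

Could storage distort the comparison? The inhibitor cocktail leaves metalloproteases active, but little proteolysis should occur in a frozen week, and aggregation on thawing is reversed by SDS. Truncated products are also manageable. The native gene might give more of them, but a gel separates substantially shorter chains, and prematurely terminated ones lack the C-terminal tag. A dot blot would lose that size information and count tagged fragments too.

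That leaves whether band intensity tracks amount. Your protein probably runs around 35 kDa, near abundant host proteins such as OmpA and the porins. Coomassie would serve if both versions express strongly, but a weak native-gene band could disappear into that background, leaving the ratio with an unreliable denominator. An anti-His blot avoids this, and the identical tags will be recognised equally. However, pET expression can easily saturate the membrane or detection, making a fivefold difference look like twofold. Since you have a defined threshold, dilution lets you test it by matching bands, without assuming linearity.

I would run an anti-His western on the whole lysates, matched for total protein, with empty vector alongside. Load each native-gene sample beside a threefold dilution of a recoded sample. If the diluted full-length bands are consistently at least as strong across the three cultures, recoding meets your criterion. As the one precaution, include a short twofold dilution series of a recoded lysate to show that the signal still responds at those loadings. I am confident this will settle it unless the true increase is very close to threefold.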